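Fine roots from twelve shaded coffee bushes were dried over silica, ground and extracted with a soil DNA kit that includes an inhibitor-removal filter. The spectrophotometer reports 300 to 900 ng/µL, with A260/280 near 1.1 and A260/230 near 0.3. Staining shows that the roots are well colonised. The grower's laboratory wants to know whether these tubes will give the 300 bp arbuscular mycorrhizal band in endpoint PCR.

They probably will, as follows from how the readings arise.

Absorbances add, so A260 = A(DNA) + A(other), where the second term includes root phenolics. The instrument counts both as DNA and reports C = 50 × A260 in ng/µL. The same compounds depress the ratios. Neither calculation measures their effect on polymerase.

Now dilute by C/20, here 15- to 45-fold, and put 2 µL into a 25 µL reaction. Contaminants fall roughly 200- to 550-fold overall, after the filter has already removed inhibitors. If a fraction f of the absorbance comes from DNA, the reaction receives 40 × f ng. Even at f = 0.05, that leaves 2 ng, usually ample for a short, multicopy target in colonised roots.

Rejecting these tubes on their ratios would therefore waste usable DNA. Conversely, CTAB extracts with slightly better ratios can fail, through inhibition or too little template after dilution.

Supporting evidence is limited, so check with a trial PCR using AMV4.5NF and AMDGR. Keep every extract that gives a distinct band near 300 bp while the no-template control stays blank.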